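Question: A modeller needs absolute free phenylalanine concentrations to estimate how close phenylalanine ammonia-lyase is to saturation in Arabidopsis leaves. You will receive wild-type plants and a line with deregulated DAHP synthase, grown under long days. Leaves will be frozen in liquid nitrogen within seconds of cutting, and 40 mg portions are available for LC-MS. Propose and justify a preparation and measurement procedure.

Model answer: Wounding could change the pools, but immediate freezing leaves it little time to do so.

The harder problem is that the target will be accompanied by an abundant, reactive relative. Conditions chosen for one task act on every susceptible molecule, and the resulting species can be mistaken for the one sought. Crystallographers meet this when a kinase supplied to phosphorylate a peptide probably modifies its linker as well. The linker can then occupy the partner protein's binding groove and be taken for the intended peptide.

Here the bystander is arogenate, which deregulation can raise a hundredfold, and the unintended reaction is driven by mild acidity. The modeller would receive too high a concentration for that line and would overestimate the enzyme's saturation.

Arogenate becomes phenylalanine during unbuffered extraction, with limited evidence putting the inflation at up to sixfold, so the extract must be kept alkaline. Extract for an hour on ice in 400 µL of 2:1 methanol:chloroform and centrifuge. To 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. Freeze-dry the upper phase and dissolve it in 100 µL of 80% methanol with 1 mM NaOH. Use zwitterionic HILIC, because conversion inside the spectrometer gives a second, later peak at m/z 164.071 in negative mode. Fragmentation identifies both as phenylalanine, so quantify only the one matching the standard's retention time.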